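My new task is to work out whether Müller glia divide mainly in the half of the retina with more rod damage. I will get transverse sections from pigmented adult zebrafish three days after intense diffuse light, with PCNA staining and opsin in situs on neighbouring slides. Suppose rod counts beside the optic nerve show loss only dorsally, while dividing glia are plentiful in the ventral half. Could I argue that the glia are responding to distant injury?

That argument needs damage and proliferation on the same map, and the counts would not give me one. The nerve is ventral of centre. In this preparation, dorsal-only loss beside it goes with a central rod lesion lying mostly in the ventral half, probably because much of the band is between the nerve and the arc midpoint. My ventral glia could be directly beneath damaged rods.

I need to run a trace along each entire retina and set zero at half its length. On the rhodopsin slide, I will bound the region with at least 50% less signal, then convert its reach on each side of zero into a percentage of the half arc. That locates the injury, though it won't tell me how many rods died.

Each cone subtype gets its own boundaries too, since glia outside the rod band could still be inside the much wider UV cone lesion.

I will plot the PCNA-positive glia from that same zero and examine the overlap before proposing any long-range signal.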